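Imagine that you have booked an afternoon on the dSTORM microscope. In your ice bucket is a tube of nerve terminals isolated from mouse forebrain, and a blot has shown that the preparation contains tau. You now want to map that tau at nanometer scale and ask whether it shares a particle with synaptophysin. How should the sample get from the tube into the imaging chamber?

You might reach for formaldehyde, but it clumps suspended synaptosomes despite short, cold fixation and quenching. Sharper optics cannot tell you which neighbors originally belonged together. Instead, give them ten minutes in PBS with 2–2.5 mM EGS, an amine crosslinker that glycine permanently quenches. Add that glycine, then allow an hour on positively charged glass. Being negative, the particles stick without centrifugation or surface crosslinking. They also aggregate unfixed, so limit spins and waiting. Before believing any colocalization, stain for the largely exclusive markers VGLUT1 and VGAT. Double positives warn of aggregates.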